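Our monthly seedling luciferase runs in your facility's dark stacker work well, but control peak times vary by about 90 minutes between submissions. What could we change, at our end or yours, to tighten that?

I'd start by fixing the time at which the plates go into darkness, relative to their own dawn. The last light period and the handling around loading both influence phase, so a variable handover could account for much of your 90 minutes.

At your end, these are the things I'd standardise:

- Check the cabinet's actual lights-on time and send it with each submission. Timers drift and may not follow daylight saving.
- Keep seedling age, shelf, temperature and sucrose concentration constant, with about a week of entrainment on the growth plates.
- Transfer seedlings and add luciferin on a fixed schedule, using the same agar volume and seal. Ideally, transfer late in the light period on loading day. On sucrose agar, each extra light/dark cycle in 96-well plates can delay peaks in darkness by about an hour.
- Bring plates in an insulated box shortly before their usual dusk, and avoid any light after it.

At our end, these are worth agreeing when you book:

- We should aim for the same loading slot, within about 15 minutes, so that darkness starts at the plants' normal dusk.
- We should confirm the day before you sow, so that filled plates never wait for the stacker.
- You should get actual read times for each plate, since plates later in the stack are read after the nominal start.
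- Stack position and read interval should stay as constant as bookings allow, with a temperature logger alongside.

Before changing much, plot control peak time against loading time for your past submissions, both measured from true dawn. If they track each other, the handover is the likely cause. Check peak time against days in the wells too, if that varied. A one-hour step in spring or autumn points to the clocks changing. If first peaks agree and later ones spread out, period is varying, so look at temperature and medium. Use the same peak and fitting window throughout, because a half-hour period difference becomes 90 minutes in three cycles.

Some variation between months will remain. Include 12 to 24 control seedlings from one seed batch across every plate, and express phase relative to them, so that submissions stay comparable even when absolute peak times move.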